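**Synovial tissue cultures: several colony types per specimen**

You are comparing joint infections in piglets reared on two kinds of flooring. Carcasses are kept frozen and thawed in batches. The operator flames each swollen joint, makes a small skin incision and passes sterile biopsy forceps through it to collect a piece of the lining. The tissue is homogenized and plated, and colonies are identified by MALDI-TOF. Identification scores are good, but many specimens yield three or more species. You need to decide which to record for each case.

**Likely cause:** Forceps, like swabs, pick up skin organisms that outlast a short flaming.

**Remedy:** Wipe off dirt and disinfect with 70% alcohol. Allow full evaporation, clear away the alcohol supplies, and only then flame for 2–4 seconds. Keep the forceps off the cut skin. Some carryover will continue, so biopsy a normal-looking joint first, using separate sterile instruments. Finding a species proves little if those controls yield it just as often.

**Check:** The benefit is inferred from limited experience with swabs. Confirm that your share of mixed specimens drops.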